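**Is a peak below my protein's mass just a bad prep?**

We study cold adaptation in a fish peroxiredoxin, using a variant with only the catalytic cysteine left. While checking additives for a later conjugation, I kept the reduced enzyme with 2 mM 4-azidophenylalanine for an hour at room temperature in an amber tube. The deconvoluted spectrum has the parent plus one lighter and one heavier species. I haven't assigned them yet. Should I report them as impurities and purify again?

**Best answer**

Calling them impurities could hide modification of your catalytic cysteine. A millimolar aryl azide can react with such a thiol within an hour, without copper or alkyne. Check the heavier peak against the sulfenamide, whose shift is the azide mass minus nitrogen: 206.20 − 28.01 = +178.19 Da. Check the lighter one against sulfur loss at −32.06 Da, which may reflect adduct breakdown in the instrument. The precedent involves just one protein and another azide, so confirm that both peaks are absent from vehicle-only and thiol-blocked samples before assigning them.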